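An enzymologist would naturally assume that an assay which works for substrates will work for inhibitors. But indomethacin dims the NADPH fluorescence used to follow a slow enzyme, and blanks can fade faster than reactions. Subtracting them gives impossible activities, so the product must be measured directly.

A cell biologist might similarly trust surface markers to show leukaemia cells maturing. The compound L-778,123 suppresses those markers, probably by hindering their transport, while the underlying gene programme continues. In each case, adding a drug changes what a trusted signal means.

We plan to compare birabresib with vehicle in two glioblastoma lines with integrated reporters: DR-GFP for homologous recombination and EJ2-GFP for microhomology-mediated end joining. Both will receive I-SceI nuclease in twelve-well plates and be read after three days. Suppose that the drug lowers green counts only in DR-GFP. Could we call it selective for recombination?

Selectivity is being inferred from stand-ins, either of which might respond to treatment on its own account.

- **The processes** are catalysis, maturation and repair.
- **The stand-ins** are NADPH fluorescence, surface markers and GFP.
- **The alternative readouts** are product, messenger RNA and plasmid repair.

The cases share no known mechanism. Birabresib's particular effect is to make EJ2-GFP cells fluoresce without nuclease, which can disguise inhibition and create false selectivity.

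Give each reporter line its own drug and vehicle controls lacking I-SceI, with dose and duration matched. If background rises appreciably, withhold the claim and measure both pathways with pre-cut, non-replicating plasmids. Pretreat for two hours and read 24 hours after transfection. Unlike a direct product assay, this still relies on cellular expression, so include a transfection marker and compare cut with intact plasmids under every treatment.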